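Read hastily, haemoglobin RNA in a sorted mouse white cell suggests that the cell has switched on red-cell genes. More probably, a small red cell has entered the same well undetected, and the two have been sequenced under one label.

An epithelial "cell" bearing markers of two lineages invites a similar mistake. It is probably often a pair that digestion failed to part, with unusually plentiful RNA as a clue. In both cases, the contents reveal what the head count conceals.

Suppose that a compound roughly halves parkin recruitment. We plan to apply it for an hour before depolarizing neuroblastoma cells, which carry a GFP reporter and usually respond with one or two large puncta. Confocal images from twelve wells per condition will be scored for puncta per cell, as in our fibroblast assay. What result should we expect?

Again one label covers an unresolved group, so gains and losses within it go unrecorded. The punctum takes the place of the sequenced pair, and its fluorescence that of the RNA. Expect depolarization to raise the count clearly, but the compound to lower it by less than half, perhaps undetectably. A real inhibitor could thus be reported as ineffective.

These groups cannot be filtered out or adjusted away, because they are the response. Replace the fibroblast score with two measures of content: the combined area of each cell's puncta, and their mean intensity divided by that of its remaining cytoplasm. Both should fall, though not necessarily by half, exposing the partial inhibition that counts can miss.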